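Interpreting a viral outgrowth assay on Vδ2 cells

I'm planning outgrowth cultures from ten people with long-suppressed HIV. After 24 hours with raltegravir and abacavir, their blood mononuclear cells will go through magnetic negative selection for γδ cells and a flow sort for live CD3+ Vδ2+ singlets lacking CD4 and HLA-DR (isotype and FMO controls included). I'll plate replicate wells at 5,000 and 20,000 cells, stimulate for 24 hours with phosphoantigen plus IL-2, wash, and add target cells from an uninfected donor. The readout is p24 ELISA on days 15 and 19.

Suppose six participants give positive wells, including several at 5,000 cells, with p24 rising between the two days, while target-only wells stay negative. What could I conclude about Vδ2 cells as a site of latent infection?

Let's follow the virus from the blood to the ELISA. It could enter as a provirus, as unintegrated DNA or as particles stuck to cells. Long suppression leaves little of the last two, the drugs block new infection during the first day, and sorting and washing remove most free virus. Drug carried forward would only cost us positives.

At the sort, we might bring along conventional CD4 T cells, the known reservoir. Could they supply the signal? They typically yield roughly one infectious unit per million. Even 1% contamination puts just 50 in a 5,000-cell well, giving about one positive per 20,000 wells. A reservoir ten times larger still falls far short of several positives. Infected cells that have downregulated CD4 would still have to pass the Vδ2 gate, and phosphoantigen preferentially stimulates Vδ2 cells, so contamination is an implausible explanation.

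After stimulation, virus must reach the targets and spread. Proviruses that stay silent, or release virus that fails to spread, go uncounted. At the ELISA, leftover antigen would decay or be diluted, so rising p24 indicates replication, and negative target-only wells argue against the donor cells or reagents as its source.

We could conclude that circulating Vδ2 cells carry recoverable, replication-competent HIV despite long suppression in at least six of these ten people, which is good evidence that they are a latent reservoir. We should report post-sort purity and limiting-dilution frequencies as minimum estimates with wide intervals. The assay would not establish complete transcriptional silence in vivo, and the four negative participants may simply fall below detection.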